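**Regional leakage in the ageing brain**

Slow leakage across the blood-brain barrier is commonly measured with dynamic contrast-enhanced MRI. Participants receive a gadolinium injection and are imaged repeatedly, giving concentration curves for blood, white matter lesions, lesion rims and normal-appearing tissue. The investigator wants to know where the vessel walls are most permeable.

The Patlak slope (PS) approximates permeability times vessel surface area, so slopes alone cannot rank permeability. Extract the intercept, plasma volume (vp), as well. Model PS by region with and without vp, accounting for repeated measures, and report vp and both sets of contrasts with confidence intervals.

Laboratories disagree on whether lesions and rims have raised or lowered vp, so check yours. Volume is also not surface: lesions can have fewer, wider vessels holding more plasma per unit surface. An increase surviving adjustment suggests greater permeability, but one that vanishes does not exclude it.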